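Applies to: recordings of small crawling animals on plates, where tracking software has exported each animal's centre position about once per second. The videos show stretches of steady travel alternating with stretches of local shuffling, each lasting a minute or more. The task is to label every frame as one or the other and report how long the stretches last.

**Watch for:** A Gaussian hidden Markov model may return bouts lasting only seconds.

**Likely cause:** Gaussian tails let one outlying frame force a switch, even after log transformation.

**Remedy:**

1. Use Student's t emissions, proportional to |S|^(−1/2)(1+q/5)^(−(5+d)/2), for d features. Here q = (x−μ)ᵀS⁻¹(x−μ), and S is 0.6 times the covariance.
2. Replace turning angle, which is noisy at low speed, with a reversal flag (v₁·v₂ < 0) whose probability depends on the state.
3. Take speed and acceleration as x, using |v₂−v₁|/Δt, or |v₂+v₁|/Δt at reversals. Transform both by asinh(value/noise), measuring noise on an immobilized animal.
4. Split a one-state fit into slower and faster copies. Iterate forward-backward and weighted-moment updates with one shared covariance and switching probability fixed at Δt/τ, starting with τ = 86,400 s.
5. After convergence, free the covariances and transitions for one pass.

**Verify:** Refitting time-shuffled frames should largely abolish switching. Vary τ and report it, since durations can shift severalfold. Strong penalties are unsuitable for events lasting only a frame or two.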